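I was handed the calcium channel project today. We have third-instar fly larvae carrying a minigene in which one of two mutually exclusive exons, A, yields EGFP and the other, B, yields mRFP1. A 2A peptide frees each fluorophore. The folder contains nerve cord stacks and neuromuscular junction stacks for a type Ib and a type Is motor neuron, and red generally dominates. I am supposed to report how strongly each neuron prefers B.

These stacks come from two compartments, so I should not average them into one number per neuron. Free diffusion makes pooling sound safe, yet I expect the favored exon to look still more favored at the junction. That expectation rests on one gene and has no known mechanism, so I will measure the shift with a two-sided test.

I need a second line in which B is green. With fixed settings, and avoiding red aggregates, I will get R1 (red/green, B red) and R2 (green/red, B green) separately for somata and terminals. Then sqrt(R1 × R2) gives molar B:A for the reporter, and sqrt(R1/R2) gives red's relative detection efficiency, which should agree between cell types.

For each line I will also compute log2 of terminal B/A over somatic B/A, with larvae as replicates. Matching signs point to the exon, and opposite signs point to the color. Sparser labeling will check for light from adjacent somata.

My report will compare Ib with Is twice, once per compartment. Claims about native proportions will have to wait for endogenous RNA.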